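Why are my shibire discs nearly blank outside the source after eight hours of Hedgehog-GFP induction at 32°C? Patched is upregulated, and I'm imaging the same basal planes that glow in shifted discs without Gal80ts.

You are probably imaging below most of the Hedgehog-GFP. With Gal80ts, the shift starts expression while blocking shibire, and new protein tends to form puncta, mostly apical with some basolateral, without building up on basal membranes. Without Gal80ts, a gradient exists before the shift, so the basal glow may reflect redistributed older protein or a larger total dose.

- Take full-depth stacks at about 0.5 µm spacing, including the lumen, and choose planes from xz views. Stain unpermeabilised discs with anti-GFP on ice for sensitivity, chilling immediately because the block reverses quickly.
- Look for apical and subapical puncta within about 10 µm of the source, using uninduced discs to set the background. Overlying peripodial cells may also express the construct.
- If every plane is dim, suspect slow Gal80ts inactivation or GFP maturation. Compare identically induced discs lacking the shibire mutation, using conventional anti-GFP staining.

Patched upregulation fits Hedgehog reaching the target cells, but blocked turnover also raises Patched protein, so confirm with ptc transcripts.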